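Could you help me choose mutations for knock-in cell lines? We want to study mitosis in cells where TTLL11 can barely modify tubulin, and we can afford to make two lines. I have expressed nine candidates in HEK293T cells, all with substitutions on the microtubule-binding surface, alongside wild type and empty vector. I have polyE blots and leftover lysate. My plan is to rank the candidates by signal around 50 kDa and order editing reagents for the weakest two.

In these cells, polyE also detects an unidentified TTLL11 substrate between α- and β-tubulin. It stays glutamylated when microtubule binding is impaired, so your best candidates could look active.

Before ordering, rerun the lysates on a tubulin-resolving gel and locate both subunits with their own antibodies. Measure polyE at β only, excluding the middle band, and divide by total tubulin to get R. Rank comparably expressed candidates by (R_mutant − R_empty)/(R_wild-type − R_empty). The evidence for this band is qualitative, so check its strength in your lanes and confirm both finalists with purified proteins.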